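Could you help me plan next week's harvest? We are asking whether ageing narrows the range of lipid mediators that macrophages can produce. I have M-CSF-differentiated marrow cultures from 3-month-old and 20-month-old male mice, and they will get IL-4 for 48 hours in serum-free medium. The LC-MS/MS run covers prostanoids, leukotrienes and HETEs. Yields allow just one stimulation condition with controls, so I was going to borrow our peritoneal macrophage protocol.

If that protocol uses 15 minutes of 2.5 µM A23187, change the stimulus. Marrow-derived cells can answer it so weakly that both ages would seem to have a narrow repertoire. Staphylococcus aureus-conditioned medium is the better bet for strong COX and 5-, 12- and 15-LOX output.

This week, obtain enough of one 0.22 µm-filtered batch for all the mice.

At harvest, put each six-well culture in 1.5 mL PBS with 1 mM calcium chloride, and **add conditioned medium to 1% v/v for 3 hours at 37 °C**. Controls get 1% uninoculated broth. Include a stimulus-only blank.

Afterwards, mix each supernatant with 3 mL ice-cold methanol and deuterated standards. Allow over 2 hours at −20 °C, then centrifuge, acidify and purify on C18.

Process one young culture first, because this advice rests on little evidence and findings vary among groups. Check viability, and confirm that each product class rises over its control after protein normalisation. If either check disappoints, titrate concentration and incubation time before committing the aged cells.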